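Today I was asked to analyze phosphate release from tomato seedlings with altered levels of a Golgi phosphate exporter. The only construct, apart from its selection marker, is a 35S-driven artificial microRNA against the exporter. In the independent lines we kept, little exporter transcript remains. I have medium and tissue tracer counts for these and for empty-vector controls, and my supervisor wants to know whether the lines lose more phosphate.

A strong promoter would worry me if it drove the exporter itself, because surplus protein can reach the plasma membrane and probably raise efflux there, mimicking a knockout. Here it drives a silencing RNA, and exporter expression is down, so that route does not apply.

I will simply divide medium counts by medium plus tissue counts for each replicate, then compare each line with the empty-vector controls at matching times. If release is consistently higher, I will read it in the usual way, as a consequence of reduced exporter function.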